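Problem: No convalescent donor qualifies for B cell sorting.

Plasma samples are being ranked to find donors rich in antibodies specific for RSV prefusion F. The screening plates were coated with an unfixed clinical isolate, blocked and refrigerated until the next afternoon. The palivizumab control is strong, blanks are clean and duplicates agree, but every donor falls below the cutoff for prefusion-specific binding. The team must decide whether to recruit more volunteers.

Possible cause: The plates may have lost prefusion F in the refrigerator. Many clinical isolates tolerate 4 °C worse than 20 °C. Palivizumab recognizes both F conformations, so it can remain strong while the target you need disappears.

Check: Postpone recruitment. With fresh virus, compare 4 °C and 20 °C at baseline, 12 hours, 24 hours and the full time your plates waited. Include cold purification in the exposure. Read at least three wells with AM22 for prefusion signal P and three with palivizumab for total signal T. After background subtraction, divide each P/(P + T) by its starting value. A steeper fall at 4 °C with steady T points to cold damage. This check matters because isolates differ and the effect is not established for plate-bound virions.

Remedy: Replace the plates, since warming them cannot be relied on to repair the antigen. Unless the check supports refrigeration, coat in PBS at 20 °C for one to two hours, block and assay straight away. Prefusion F declines at 20 °C too. Rank the donors again with both control antibodies on each plate.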